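To sort bacterial isolates into those with and without an active enzyme, microbiologists often check whether a variable repeat leaves its gene in frame. Yet one extra amino acid can abolish detectable activity, for unknown reasons. Untested repeat lengths stay unresolved until the enzyme's product is assayed.

To follow nerve decline in ageing flies, microscopists often trace branches with a membrane stain. Branches can persist or lengthen while their synapses deteriorate, so synaptic proteins must be stained too. Both shortcuts record something that can outlast function.

Consider a worked case.

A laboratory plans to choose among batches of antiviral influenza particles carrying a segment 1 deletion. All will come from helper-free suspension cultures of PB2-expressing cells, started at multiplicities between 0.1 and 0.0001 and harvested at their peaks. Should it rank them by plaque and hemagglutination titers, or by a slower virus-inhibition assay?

Titration, like the frame check and the membrane stain, omits a requirement of the real job, and such measures overcount successes. The omitted requirement here is the interfering segment, which growth no longer needs once the cells supply PB2. A ranking by titer could therefore favor a feeble batch.

Very low production multiplicity can leave both titers normal while interfering RNA falls and suppression weakens more than tenfold, probably because particles missing the segment accumulate. The laboratory should take the inhibition assay. It should challenge non-complementing cells at a multiplicity of 0.01, since a challenge of 10 hides differences, and count released virus by plaques on non-complementing cells. Junction-specific RT-qPCR, normalized to segments 5 and 8, should support that ranking.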